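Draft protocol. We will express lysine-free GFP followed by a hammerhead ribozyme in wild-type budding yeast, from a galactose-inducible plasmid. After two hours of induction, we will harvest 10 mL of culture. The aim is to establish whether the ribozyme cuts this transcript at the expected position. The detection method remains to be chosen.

Comments. Replacing residues throughout a protein can disturb properties besides the targeted one, which matters whenever the readout depends on them. Lysine-free GFP accumulates poorly, possibly through misfolding, and can leave aggregates undetectable on western blots. Aggregation work therefore uses a tolerant carrier, the Protein A ZZ domain, with the ribozyme.

Your GFP may well be scarce too. However, you are asking where an RNA cuts itself, and the protein's later fate cannot move that site. Keep the construct.

1. Extract total RNA from the induced cells.
2. Map the downstream fragment's end by primer extension beside a sequencing ladder.
3. Confirm that the product is absent with a catalytically inactive ribozyme.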